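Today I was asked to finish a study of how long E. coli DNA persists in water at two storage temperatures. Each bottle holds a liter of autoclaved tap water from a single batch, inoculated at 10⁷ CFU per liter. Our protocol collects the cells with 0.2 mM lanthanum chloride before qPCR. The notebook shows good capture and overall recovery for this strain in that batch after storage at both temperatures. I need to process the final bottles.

Capture by lanthanum depends on the water the cells are in, so a validation counts only if its water matches the samples. The known trouble comes when a protocol established in autoclaved tap water is moved to fresh tap water. Enrichment can then vanish, and adding 20 mM sodium bicarbonate beforehand is the remedy.

My bottles, however, contain autoclaved water, from the very batch used for the checks, with the same strain and storage conditions. Nothing is being transferred to a different water. I have no reason to add bicarbonate, and changing the chemistry now would make the last time point harder to compare with the earlier ones.

I will follow the existing protocol. Each liter gets 2 mL of 100 mM lanthanum chloride, 20 minutes of mixing and an hour to settle. Then I remove the top 900 mL, homogenize what is left, and extract it alongside the usual blank. I will correct the qPCR values with the recorded overall recovery and compare the two temperatures as planned.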